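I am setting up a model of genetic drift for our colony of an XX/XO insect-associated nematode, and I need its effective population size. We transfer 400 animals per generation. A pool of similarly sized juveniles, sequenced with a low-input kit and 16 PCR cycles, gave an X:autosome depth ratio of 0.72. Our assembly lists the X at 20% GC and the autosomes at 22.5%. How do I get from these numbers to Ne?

A quick calculation would give 56% males and an Ne near 400, which could be several times too high. PCR can deplete your AT-richer X so much that females alone give a ratio around 0.7. Your data could therefore reflect very few males, and deeper sequencing would not settle the matter.

1. Make replicate libraries from unmated females, reproducing the pool's input, enzyme, cycles, sequencer and read filters. Their average X:autosome ratio, b, is the measurement that matters most.
2. Obtain the male fraction from m = 2(1 − 0.72/b). A strongly negative answer means that the calibration has failed.
3. For autosomal loci, use Ne = 4Nm(1 − m), with N = 400, assuming that the juvenile ratio holds among breeders and mating is random.

For illustration, b = 0.75 gives 8% males and an Ne of about 120. Carry the variation among controls through to Ne, because a 5% error in b can move m by ten points. Experience of this bias is mixed, so let your own females show whether you have it.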